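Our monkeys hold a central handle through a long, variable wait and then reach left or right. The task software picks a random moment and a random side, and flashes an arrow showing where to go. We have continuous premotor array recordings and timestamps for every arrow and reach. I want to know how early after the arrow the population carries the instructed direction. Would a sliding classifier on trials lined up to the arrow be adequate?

Most people would start with exactly that classifier and a label permutation test, and here that is the right choice.

Alignment causes trouble when you look back from a self-timed action. You then omit occasions when the same neural state produced nothing, and slow dynamics can masquerade as advance prediction. Your software chooses both the moment and the side, and you are measuring what follows its cue, so neural activity plays no part in selecting the epochs.

Align all trials to the arrow's actual appearance and label them by instructed side, including those with wrong or missing reaches. Count spikes in short trailing windows so that later activity cannot leak backward. Train at each time point and evaluate on held-out blocks. Permute the side labels to set a threshold corrected across time, and confirm that accuracy before the arrow is at chance.

Report the first reliable crossing, with its uncertainty and the window width, as the latency at which instructed direction becomes detectable. You do not need a null model of the waiting dynamics.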